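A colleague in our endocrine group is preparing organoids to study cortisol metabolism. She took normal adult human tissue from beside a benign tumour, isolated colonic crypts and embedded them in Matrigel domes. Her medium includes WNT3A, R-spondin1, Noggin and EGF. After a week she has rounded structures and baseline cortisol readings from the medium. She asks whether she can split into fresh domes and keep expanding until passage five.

Her plan is sound. Domes become a concern with primary adult adrenocortical cells, which have little capacity to divide and form organoids by aggregation. Those cells tend to grow adherently in Matrigel and be lost on splitting, so they are better kept in suspension and used by passage three. Her starting material, however, is colonic crypts. These contain self-renewing stem cells that can each found an organoid, and Matrigel supports them well. She should fragment the organoids, embed them in fresh domes and continue to passage five as usual.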